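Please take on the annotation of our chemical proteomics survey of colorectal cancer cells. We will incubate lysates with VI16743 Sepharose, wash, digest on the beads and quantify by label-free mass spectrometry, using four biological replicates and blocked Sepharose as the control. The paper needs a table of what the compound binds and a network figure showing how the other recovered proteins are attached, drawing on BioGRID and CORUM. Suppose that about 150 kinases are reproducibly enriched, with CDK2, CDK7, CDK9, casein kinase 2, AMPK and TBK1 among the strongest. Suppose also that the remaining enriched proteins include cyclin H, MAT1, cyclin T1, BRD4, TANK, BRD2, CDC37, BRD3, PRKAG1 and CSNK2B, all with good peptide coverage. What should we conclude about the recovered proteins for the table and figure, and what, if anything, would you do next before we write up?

Each protein in the digest could have arrived on the compound, on another protein or on the matrix. Blocked Sepharose and four replicates deal reasonably with the matrix, but cannot separate the first two routes. For an immobilised ATP-site inhibitor, I am comfortable calling the kinases probable binders, allowing that a few may travel with other kinases.

Most of the remaining proteins have convincing carriers. Cyclin H and MAT1 belong with CDK7, cyclin T1 with CDK9, CSNK2B with casein kinase 2, PRKAG1 with AMPK and TANK with TBK1. PRKAG1 does bind nucleotides, but its stable place in AMPK explains it adequately. CDC37 accompanies many kinases, so I would not assign it a single partner.

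The databases will just as readily attach BRD4 to CDK9 and cyclin T1, and that is where I hesitate. BRD2 and BRD3 lack the C-terminal segment through which BRD4 grips that complex, yet both are present. What all three share is a pair of bromodomains, whose acetyl-lysine pockets can accommodate some kinase inhibitor scaffolds. They could be riding on chromatin fragments or associating with casein kinase 2, but I think direct binding is a serious possibility, and the figure would then disguise a second target family as passengers. Good peptide coverage establishes only their identity. Competition with free VI16743 would not settle it either, since displacing a kinase also removes its partners.

Before writing up, I would repeat the pulldown with about 10 µM JQ1 against vehicle. Loss of the three BET proteins while the kinases remain would implicate their pockets, and I would then test purified bromodomains on the beads, since JQ1 also releases them from acetylated partners. Meanwhile, the kinases go in the table as probable targets, their subunits and CDC37 in the figure as inferred associations, and BRD2, BRD3 and BRD4 are listed as candidate direct binders.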